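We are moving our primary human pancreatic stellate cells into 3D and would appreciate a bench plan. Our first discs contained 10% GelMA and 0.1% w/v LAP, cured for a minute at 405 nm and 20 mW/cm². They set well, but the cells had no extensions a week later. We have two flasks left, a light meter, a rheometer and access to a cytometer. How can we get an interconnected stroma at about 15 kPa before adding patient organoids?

Stain an existing disc for live and dead cells first. LAP combined with 405 nm light can kill stellate cells well below your exposure, so waiting longer or adding growth factors may achieve nothing. Radicals are the likely cause, though that is inferred. The key change is to load the cells with N-acetylcysteine (NAC) beforehand, since mixing antioxidants into the gel can impair crosslinking.

1. Make 1 M NAC in water at 163 mg/mL, bringing it to pH 7 with sodium hydroxide, and filter-sterilize it.
2. Immediately before harvest, add 50 µL per 10 mL of medium to one flask, giving 5 mM. Incubate for two hours at 37 °C. Higher concentrations can protect less well. Leave the other flask as your control.
3. Wash both three times with PBS, detach the cells and pellet them.
4. Resuspend at one million cells/mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP. Your present LAP concentration is ten times that.
5. Cure promptly at 5.5 mW/cm² for 120 seconds. Irradiance multiplied by time gives 660 mJ/cm². Check cell-free discs beforehand, and use the least LAP and light that reach your stiffness.
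6. Culture in ordinary medium. On day 7, look for linked, star-shaped cells and repeat the stain.
7. Release cells with 3 mg/mL collagenase for 30 minutes and quantify survival by annexin V/propidium iodide cytometry.
8. Compare ACTA2, CTGF, IL6 and LIF with monolayers, using spare discs collected at 24 hours. Similar expression argues against added activation but does not establish quiescence.

Expect to lose some cells even with protection. If losses remain heavy, compare untreated, light-only, LAP-only and combined exposures without gel to distinguish photochemical injury from matrix effects. Validate cultures beyond a week yourself, as evidence there is lacking. When you add organoids, only the stellate cells need NAC.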